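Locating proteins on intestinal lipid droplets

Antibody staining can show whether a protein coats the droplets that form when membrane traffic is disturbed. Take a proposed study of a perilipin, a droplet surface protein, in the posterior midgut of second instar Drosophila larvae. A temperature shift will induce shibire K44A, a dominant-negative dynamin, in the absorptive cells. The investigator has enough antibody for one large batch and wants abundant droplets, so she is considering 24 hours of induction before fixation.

The batch should be fixed at about 6 hours. Although it seems natural that longer inhibition would give more droplets, the accumulation in these larvae is temporary. Droplets occupy most of the posterior midgut after 6 hours of K44A induction and are close to absent after 24. No cause has been demonstrated for their disappearance. A late batch would use up the antibody on tissue with few droplets to coat.

The timing can be confirmed without antibody. Rear larvae at 18°C, transfer them to prewarmed food at about 29°C, and stain guts with the lipid dye Nile red at 0, 6 and 24 hours. Give larvae carrying only the expression driver the same treatment, since changes that they share cannot be credited to the mutant dynamin. The pattern to look for is filling and then emptying in the K44A guts alone.

With that pattern confirmed, stagger the main transfers so that each group is fixed 6 hours after its own shift. Stain a few siblings for lipid, and apply the antibody to the groups that show loading.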